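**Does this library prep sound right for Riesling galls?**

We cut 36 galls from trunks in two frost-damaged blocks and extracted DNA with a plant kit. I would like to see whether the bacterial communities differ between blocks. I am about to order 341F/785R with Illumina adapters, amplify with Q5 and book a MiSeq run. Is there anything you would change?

Those primers will mostly sequence chloroplast. Shift the reverse primer so its 3′ base pairs with bacteria but not with grape chloroplast. Crucially, **request a phosphorothioate linkage between the two terminal bases**, or switch to plain Taq. Q5 normally trims off an unprotected mismatch, undoing the suppression. Don't bank on being an exception.

This can remove almost all chloroplast reads without blockers, but reports are mixed, so try both primer versions on a handful of your galls. If sequencing confirms suppression, and only then, tentatively plan on 30–90% bacteria, with the leftovers mainly mitochondrial.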